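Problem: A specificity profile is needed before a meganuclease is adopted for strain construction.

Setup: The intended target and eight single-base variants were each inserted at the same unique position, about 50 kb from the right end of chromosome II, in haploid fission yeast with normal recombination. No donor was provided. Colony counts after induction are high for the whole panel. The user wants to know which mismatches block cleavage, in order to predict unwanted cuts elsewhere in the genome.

Likely cause: Cutting at this position may not kill, so a readily cleaved sequence can look resistant and make the enzyme seem safer than it is. A dispensable tip is lost, and degradation can continue about 20 kb inward to a repeat. Recombination with a copy in the same orientation relative to its telomere supplies a new end. The target is gone, and survival can approach that of uncut cells.

Remedy: Base the profile on a readout that responds to cutting. Moving the panel, in step 3, matters most.

1. Check for essential genes between the insertion and the telomere. If there are none, search inward to the first essential gene for repeats shared with chromosome ends. Unique DNA around the target gives no assurance.
2. Induce active and inactive enzyme in the intended-target strain. Measure cutting in the first hours by Southern blot or quantitative PCR across the site, normalized to an uncut locus. Efficient cutting with normal plating invalidates the counts.
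3. Rebuild the panel at an internal locus such as lys1, with essential genes on both sides and no nearby flanking direct repeats. Confirm that cutting the intended target kills.
4. For each sequence, calculate survival as induced divided by uninduced colony-forming units, normalized to a no-site control. Low survival identifies a tolerated mismatch. Use these values to predict unwanted cuts.
5. If rebuilding is impossible, add a marker distal to the target. Induce without selecting for it, recover on noninducing medium and replica-plate. Rank by the fraction losing the marker above uninduced background. Confirm loss by PCR to exclude silencing, and validate the ranking against direct cutting.
6. If several sequences saturate the readout, shorten or weaken induction. A good enzyme can cut most sites in under an hour.
7. Before attributing survivors to resistance or target mutation, map several by PCR over tens of kilobases inward and sequence the junctions.

Limits: Evidence for this rescue is thin, so rely on steps 2 and 7 for your strain. Do not assume it for chromosome III, recombination mutants or other species.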